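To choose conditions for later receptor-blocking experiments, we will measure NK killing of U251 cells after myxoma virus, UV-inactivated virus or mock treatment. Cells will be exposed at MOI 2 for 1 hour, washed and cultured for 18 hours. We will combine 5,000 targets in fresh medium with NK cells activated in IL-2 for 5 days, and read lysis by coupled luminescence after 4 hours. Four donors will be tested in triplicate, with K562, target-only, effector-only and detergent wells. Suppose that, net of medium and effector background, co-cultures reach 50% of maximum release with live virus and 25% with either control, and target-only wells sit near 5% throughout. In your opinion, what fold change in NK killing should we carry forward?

The first thing to check is whether the virus kills targets by itself, since the assay cannot tell what caused the release. MOI 2 nominally infects about 86% of cells, and the readout falls around 23 hours after exposure. To explain your difference, infection would have to release an extra 25% of maximum during the four-hour assay, roughly 1,250 cells' worth, bringing infected target-only wells to about 30%. They sit near 5%, or 250 cells' worth, just like the controls. Anything released during the preceding 18 hours leaves with the old medium, so direct viral lysis does not explain the gain.

Infection could also change how much reporter enzyme each cell contains. It would have to roughly double the content to mimic your result, which is unlikely within a day, and using each treatment's own detergent maximum cancels such a difference anyway.

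Saturation matters mainly for the next experiment. Half-maximal release leaves room in the assay, but surviving targets become scarcer as killing proceeds. Subtracting spontaneous release gives specific lysis of (50 − 5)/(100 − 5), or 47%, with live virus, and (25 − 5)/(100 − 5), or 21%, with either control. Under a rough first-order model, those correspond to killing rates of 0.16 and 0.06 per hour, a ratio of about 2.7. The endpoint therefore compresses the effect modestly, and more effectors or a longer incubation would compress it further.

I would carry forward about a 2.25-fold increase in specific NK lysis, from 21% to 47%, rather than the uncorrected twofold. The UV control indicates that the increase needs live virus. Keep the same effector-to-target ratio and four-hour readout, which give you a useful window of about 26 percentage points for receptor blocking.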